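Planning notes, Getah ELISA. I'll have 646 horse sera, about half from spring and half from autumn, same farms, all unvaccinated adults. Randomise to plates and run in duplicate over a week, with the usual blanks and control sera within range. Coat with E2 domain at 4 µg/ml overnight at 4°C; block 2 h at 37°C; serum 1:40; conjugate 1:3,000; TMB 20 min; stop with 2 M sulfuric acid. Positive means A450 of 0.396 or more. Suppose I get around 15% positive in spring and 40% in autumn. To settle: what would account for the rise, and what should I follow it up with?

Let's first ask whether anything on the plate could manufacture a seasonal difference. The plastic and blocker can bind stray IgG, warm blocking can dry edge wells, washing can leave conjugate behind, and TMB develops faster on warm days. The acid stops the enzyme, but the yellow product slowly fades. Each could move borderline sera across 0.396. However, we need about 80 extra positives among 323 horses, and randomisation spreads these effects over both seasons. With controls in range, drift cannot plausibly supply that.

Next we look at the tubes, since storage does track season. Spring sera may wait months longer, but frozen IgG is stable, and we would need to lose over 60% of their positives. Ordinary handling will not do that.

Finally, E2 can bind antibodies to related alphaviruses. That matters if a relative such as Ross River virus circulates locally, but otherwise Getah is much the likelier source. In unvaccinated adults, we can also exclude vaccine and maternal antibody.

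So we would read the rise as natural infection during the summer mosquito season, with roughly 30% of previously negative horses seroconverting (25 out of 85), assuming comparable groups. We should confirm a subset from both seasons by neutralisation, including borderline sera and any locally relevant alphavirus, and look for seroconversion in horses bled twice. Next season, we can bleed negative horses monthly, test Culex and Aedes pools and febrile horses by RT-PCR, and sample nearby pigs as likely amplifying hosts. That will establish the timing and guide vaccination before the mosquitoes return.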